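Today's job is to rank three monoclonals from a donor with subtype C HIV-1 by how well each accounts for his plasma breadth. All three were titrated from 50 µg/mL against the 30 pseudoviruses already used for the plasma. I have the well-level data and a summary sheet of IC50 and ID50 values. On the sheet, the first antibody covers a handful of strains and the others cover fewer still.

Look at where the curves level off before ranking anything, and move the whole panel to absolute IC20 if several flatten near or below 50%. An antibody can recognize the plasma's target yet block only a third of each virus population. My sheet would call that resistance at any dose, and I would demote the best candidate.

I will refit inhibition against concentration c as T/[1 + (m/c)^h], letting plateau T, midpoint m and slope h vary. Then IC20 = m × [20/(T − 20)]^(1/h). A virus counts when T exceeds 20 and inhibition climbs reproducibly to 20% by 50 µg/mL.

That threshold needs controls on the same panel at matching doses. An irrelevant antibody should never reach it, and weak neutralizers should not turn broad. If noise crosses it, I will raise it above the scatter without consulting the plasma results.

My ranking will rest on overlap with plasma-positive strains and a negative Spearman correlation between IC20 and ID50, tying resistant strains as least potent. Existing epitope mutants can then test the favorite independently.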